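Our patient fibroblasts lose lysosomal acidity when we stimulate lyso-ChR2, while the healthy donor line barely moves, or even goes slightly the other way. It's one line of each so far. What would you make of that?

It could mean that the patient lysosomes have weaker V-ATPase activity, though with one line each it may still be a difference between the cultures. Lyso-ChR2 can acidify lysosomes while the pump is active and alkalinize them when it is blocked, so your healthy line's response may well be real. Cation efflux may relieve the voltage opposing the pump, letting extra pumping outweigh the proton leak. That mechanism is unproven, and the pattern needs confirming in fibroblasts.

1. Test the pump by stimulating healthy cells in bafilomycin, from a low dose of 1 to 10 nM up to a full block with 1 µM for two hours. If light now raises their pH, that implicates the V-ATPase. The patient cells could also buffer less, so compare the shift and recovery after a brief 10 mM ammonium chloride pulse, which needs no opsin.
2. Expression or targeting may differ. Compare cells with similar lysosomal opsin signal, confirm LAMP1 overlap, and match passage and retinal supplementation.
3. Bleaching can mimic a small shift. Illuminate opsin-free cells from both lines and correct for that drift.
4. Starting pH may differ, putting one line in the probe's insensitive range. Calibrate a ratiometric dextran separately in each.

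If the difference survives, test about three lines per group or, better still, a gene-corrected patient line before attributing it to the disease. Count donors, rather than cells, as your replicates.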